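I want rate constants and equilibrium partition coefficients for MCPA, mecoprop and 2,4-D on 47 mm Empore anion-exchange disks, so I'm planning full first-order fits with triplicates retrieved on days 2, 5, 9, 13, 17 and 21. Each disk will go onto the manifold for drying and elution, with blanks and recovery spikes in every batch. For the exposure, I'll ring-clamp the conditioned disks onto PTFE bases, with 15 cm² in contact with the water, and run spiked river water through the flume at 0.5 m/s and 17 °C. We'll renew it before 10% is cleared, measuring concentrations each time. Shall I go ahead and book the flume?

Picture the curves you hope for, rising over the first week and flattening by day 17 or 21. Equilibrium would give that shape, but so would a falling water concentration. Your renewals and measurements cover that, including appreciable degradation of the herbicides, while blanks and spikes cover contamination and ordinary batch losses.

The same shape would also appear if the disks changed with time. As described, a soft mat of resin particles and PTFE fibrils faces river water at 0.5 m/s for three weeks with no covering membrane. Silt and biofilm can block it, organic matter can occupy exchange sites, and the current may wear away its surface. You then need that same disk to seal on a manifold and pass solvent evenly. If older disks clog or tear, recovery falls with exposure time, and the fit returns a rate constant that is too high and a partition coefficient that is too low. Triplicates could agree closely, and spikes on fresh disks would look perfect.

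If instead the curves never flattened, you would have uptake rates but poorly constrained partition coefficients. That could reflect high capacity, or fouling that slowed the approach to equilibrium. Either way, your interpretation rests on the late disks, which are the likeliest to be damaged. Deterioration is only a risk, but nothing in the plan would expose it before you had spent most of the flume time. Adding a membrane now would change the kinetics you want and probably push equilibrium further away.

Hold the booking for one small trial. Keep a few clamped disks for 21 days in a stirred tank of regularly renewed, unspiked river water at a comparable surface velocity. Then give them and fresh disks the same short spiked exposure, measure removal from the water, and dry and elute both sets. If the aged disks stay intact and match on uptake and recovery, book the flume as planned. If they do not, shorten the exposure for uptake rates and obtain partition coefficients separately by batch equilibration in filtered river water.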